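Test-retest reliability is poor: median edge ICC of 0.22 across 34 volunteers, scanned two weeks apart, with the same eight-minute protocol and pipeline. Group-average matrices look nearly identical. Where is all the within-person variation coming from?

Most of it is probably sampling noise, and 0.22 is ordinary for single edges from eight minutes. BOLD fluctuates so slowly that you have only around 60 to 100 independent observations, leaving each correlation uncertain by roughly 0.1. That rivals the true differences between people. Averaging 34 volunteers cancels the noise, which is why the group matrices match.

Next come changes in state, particularly drowsiness and caffeine, followed by motion and breathing. Misregistration is less likely, but overlay each person's two sessions to check.

To separate these, split each run into four-minute halves, and compare ICCs between halves on the same day with those between halves on different days. If they're similarly poor, sampling noise dominates. If same-day agreement is clearly better, something differs between visits, so plot each person's matrix change against their change in motion and global signal amplitude.

More data helps most. Aim for 20 to 30 minutes per person, ideally across two days, with eyes open on a fixation cross and consistent timing and caffeine. Spearman-Brown suggests that tripling the data would bring you to about 0.45 at best.

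With the existing scans, average both sessions for trait analyses, and use network averages, coarser parcels or shrinkage estimates. Don't choose denoising by ICC alone, because motion is itself repeatable and leaving it in can flatter your reliability.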